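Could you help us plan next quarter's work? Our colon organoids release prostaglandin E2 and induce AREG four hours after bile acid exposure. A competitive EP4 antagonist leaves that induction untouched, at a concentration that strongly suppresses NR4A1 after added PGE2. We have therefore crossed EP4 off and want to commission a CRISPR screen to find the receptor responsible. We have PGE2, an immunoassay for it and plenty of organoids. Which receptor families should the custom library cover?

Your pattern can come about in two ways. Bile acid may bypass EP4, or AREG may need so little PGE2 that the signal escaping the antagonist still saturates it. A less sensitive NR4A1 would fall in either case. In the second case, you would be buying a library that omits the receptor you are seeking, so settle this first.

1. Measure AREG and NR4A1 at four hours over a wide PGE2 series. Extend it downward until AREG is indistinguishable from vehicle. I cannot predict which gene is more sensitive in your organoids.

2. Locate the antagonist-treated NR4A1 value on the NR4A1 curve. The corresponding PGE2 dose estimates the activity you left behind. If AREG is on its plateau there, the original experiment could not have revealed dependence. Plan a new dose using effective PGE2 = L/(1 + B/K), where L is PGE2, B is antagonist and K is its dissociation constant. Aim for the foot of the AREG curve.

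3. Spend most of your effort here. Challenge with enough PGE2 to induce AREG fully and cover plausible local exposure, then increase antagonist until AREG itself sits near baseline. Check viability at each concentration. If suppression stalls, consider that PGE2 can also signal through EP2.

4. At the chosen concentration, run vehicle, bile acid and PGE2 side by side, all with and without antagonist.

5. Knock down PGE2 synthesis and assay both lysate and medium. Modest leftovers may sustain AREG. If knockdown alone works, consider inadequate blockade, another receptor, intracellular action or off-target effects.

If the bile acid response now falls, pursue EP4 before screening. If it is unchanged while PGE2 can no longer induce AREG, omitting EP4 is reasonable for these conditions. If you never block PGE2's effect on AREG, record the question as open and keep the prostaglandin receptors in the library.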